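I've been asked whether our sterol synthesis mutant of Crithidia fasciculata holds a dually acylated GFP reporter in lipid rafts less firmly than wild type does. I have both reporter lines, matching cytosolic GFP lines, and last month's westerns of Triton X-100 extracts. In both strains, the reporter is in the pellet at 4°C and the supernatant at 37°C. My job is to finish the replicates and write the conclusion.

More of the same blots won't settle this. Cold keeps even loosely associated protein insoluble, and 37°C releases even tightly associated protein, so very different strains could match. I need a temperature where normal association barely holds and a weaker one would fail.

I'll pilot wild type at 16, 20 and 24°C, since the evidence for 20°C itself is thin, and fix the point where the reporter just starts dissolving. Then I'll extract both strains there for 10 minutes in pre-equilibrated 1% Triton, using a controlled block. After spinning at 1,000 × g for 5 minutes, I'll resuspend the pellet in the starting volume and clear the supernatant at 17,000 × g for 10 minutes, still at that temperature.

I'll blot equal volumes and compare background-subtracted pellet/soluble ratios by Welch's t-test, with at least three independent cultures each. Both extremes stay as controls, and cytosolic GFP must remain soluble. A drop only in the middle would mean weakened association, though it wouldn't prove anything about rafts in living cells.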